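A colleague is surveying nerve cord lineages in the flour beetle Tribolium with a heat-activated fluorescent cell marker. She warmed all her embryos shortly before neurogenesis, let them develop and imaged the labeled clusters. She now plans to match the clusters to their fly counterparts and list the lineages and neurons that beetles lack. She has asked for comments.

Every embryo was heated before its neuroblasts delaminated. In flies, Flybow recombination seemingly occurs after delamination, often following the first division, so early heating undersamples late lineages and omits first-born neurons. Here, such gaps could masquerade as evolutionary losses. Whether her beetle marker behaves similarly needs testing. She should heat separate cohorts near the early and late delamination waves, using beetle staging, and compare the lineages recovered. Before calling anything absent, she should also trace single neuroectodermal cells with DiI, which includes their earliest offspring.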